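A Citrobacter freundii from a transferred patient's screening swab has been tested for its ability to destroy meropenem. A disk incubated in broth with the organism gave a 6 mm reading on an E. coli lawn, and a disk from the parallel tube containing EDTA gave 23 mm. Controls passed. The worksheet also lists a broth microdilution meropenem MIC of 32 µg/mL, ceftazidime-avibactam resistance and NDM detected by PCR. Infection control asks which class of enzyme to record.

A call made from the zones alone could mistake a weak serine enzyme for a metallo-β-lactamase. Whether that risk applies follows from how the zones form.

The indicator zone reflects the meropenem left in the disk. Drug loss depends on both the number of cells and the activity of each, and the modified carbapenem inactivation method (mCIM) uses hundreds of times the cell density of an MIC test. A susceptible isolate with feeble activity can therefore empty the disk. EDTA preserves the drug by removing a metalloenzyme's zinc, but it might also do so by helping meropenem suppress susceptible cells. Doubt thus arises when MICs are low or missing and no gene explains the zones.

This isolate has an MIC of 32 µg/mL at the standard inoculum and carries NDM, which also explains its ceftazidime-avibactam resistance. The ordinary reading applies. The 6 mm zone makes the mCIM positive, and the EDTA gain is 23 − 6 = 17 mm, above the required 5 mm. Record an NDM metallo-β-lactamase producer and apply the usual precautions. No further inhibitor work is needed.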